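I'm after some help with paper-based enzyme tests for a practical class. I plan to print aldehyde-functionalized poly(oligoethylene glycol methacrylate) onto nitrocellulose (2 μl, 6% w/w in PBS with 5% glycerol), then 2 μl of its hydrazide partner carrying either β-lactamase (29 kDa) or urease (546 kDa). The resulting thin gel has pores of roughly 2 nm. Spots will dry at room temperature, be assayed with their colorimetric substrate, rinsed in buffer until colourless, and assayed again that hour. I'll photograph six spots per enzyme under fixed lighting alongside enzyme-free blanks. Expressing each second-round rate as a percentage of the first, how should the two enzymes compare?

Let's draw the enzymes beside the mesh. β-Lactamase is roughly 4 to 5 nm across and urease roughly 12 nm, against pores of about 2 nm. Their substrates are around a nanometre or smaller. The nineteenfold difference in mass looks important, but both enzymes are on the same side of the size cutoff.

Could the smaller one still leach? Entrapment, as we know it from bulk gels, relies on a continuous network forming around the protein. A thin printed layer has more exposed surface and may have defects, so some enzyme could escape on first wetting and contribute to only the first reading. However, aldehyde and hydrazide groups react quickly, and drying concentrates them further. Aldehydes can also attach to protein lysines, and nitrocellulose itself binds protein. For a large difference, much of the β-lactamase would have to evade all three restraints within an hour, which is unlikely. Any activity lost during the initial drying is absent from both rounds and cancels in our ratio.

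We should also consider the readout. If urease is detected with a pH indicator, we rely on weak buffering, and leftover rinse buffer could slow the colour change without any enzyme loss. The printed PBS contributes roughly 40 nmol of phosphate to the first round, and a few microlitres of retained PBS would contribute a similar amount to the second. This should be modest if we rinse in comparable buffer, let the spots reach the same wetness and supply fresh indicator with the urea. A much stronger rinse buffer would matter.

We should expect both enzymes to keep most of their first-round rate, as a rough estimate 80 to 100%, with no large advantage for urease. We can take early, linear colour changes for the rates and, as a class demonstration of retention, add nitrocefin to the β-lactamase rinse, which should show little activity.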